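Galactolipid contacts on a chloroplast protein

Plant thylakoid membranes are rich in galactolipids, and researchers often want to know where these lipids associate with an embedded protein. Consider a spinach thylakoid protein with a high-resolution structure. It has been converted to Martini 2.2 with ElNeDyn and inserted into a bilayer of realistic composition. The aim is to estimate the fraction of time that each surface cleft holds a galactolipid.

Most people would first run several replicas, check backbone RMSD, and accept the occupancies once they agree. That establishes reproducibility, but the clefts may still have the wrong shape. The elastic springs link only backbone beads. A large side chain normally packed against the core can rotate into the bilayer in every replica, obstructing a lipid or offering it a false contact.

The essential precaution is to compare side-chain orientations with the atomistic structure. Begin by listing bulky residues, particularly aromatics, within and around each cleft, including sites seen in related proteins. Convert the structure to beads and assign each residue a coordinate x, such as the separation between its outermost bead and a backbone bead in the core. Monitor x during a pilot of a few microseconds, noting residues that abandon the reference value x₀ and remain among the lipids.

Next, judge each departure. Intervention is justified when experimental structures and atomistic simulations consistently place the residue inward, while a homology model alone is less persuasive. Residues that stay put, or that also move atomistically, are left free.

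For each artificial flip, add the internal potential V = ½k(x − x₀)², which still permits tilting and diffusion. Estimate k as RT/σ², with σ the atomistic standard deviation of x. At 300 K, a σ of 0.05 nm gives roughly 1000 kJ/mol/nm². Refine k against orientation, never against a hoped-for occupancy. Start again from the correct geometry and leave the potential on during both equilibration and production, handling equivalent residues alike in any proteins compared.

Finally, verify that x matches the reference, present occupancies with and without the restraint, and check that remote clefts are nearly unchanged. For existing trajectories, analyze native and flipped frames separately, and rerun if an artificial flip affects occupancy or native frames are too rare to tell.

This procedure is reasonable but unbenchmarked. Its support comes from cholesterol binding near one tyrosine position in monoamine transporters, so the pilot must show whether a thylakoid protein needs any restraint.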